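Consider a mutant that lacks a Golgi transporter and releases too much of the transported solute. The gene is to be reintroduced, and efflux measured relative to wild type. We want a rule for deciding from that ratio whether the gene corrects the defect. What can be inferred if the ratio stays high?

Write relative efflux as E(x), where x is expression relative to normal. Complementation means E(1) ≈ 1. A strong promoter instead samples large x, which is a safe substitute only if efflux never climbs again.

For Arabidopsis ERD1A, it does climb. Phosphate release follows E(0) ≈ 2 and E(1) ≈ 1, but reaches 2 to 3 at x of 100 to 200, although growth is rescued. Not all transporters behave so, but a high ratio can evidently mean either absence or excess. Therefore measure near x = 1, using native-promoter lines, before rejecting complementation.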